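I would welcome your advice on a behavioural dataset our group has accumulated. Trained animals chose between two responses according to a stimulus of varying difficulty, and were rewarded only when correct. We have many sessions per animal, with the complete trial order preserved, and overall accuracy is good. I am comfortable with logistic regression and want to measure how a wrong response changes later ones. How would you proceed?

I would build the analysis around a model of engagement. Good overall accuracy can hide episodes in which an animal ignores the stimulus and sticks to one response. Errors concentrate there, so a regression on everything may report repetition although the working animal does the opposite.

Begin with a reference fit for each animal: logit P(right) = session bias + stimulus terms + Σ(a_k·win_k + b_k·err_k), over about seven lags. Here err_k is +1 for a wrong rightward choice k trials earlier, −1 for a wrong leftward one, and zero otherwise, and win_k is the equivalent for rewards. Lags never cross sessions. Switching appears as b_k below zero.

Look next for two symptoms of mixing. One is a positive error weight nearly as large at lag seven as at lag one. The other is repetition becoming more probable as a run of errors lengthens.

Now comes the essential step. Fit a hidden Markov model with a logistic regression on stimulus and bias in each state, known as a GLM-HMM. Use multiple starting points and pick among one to four states by likelihood on sessions left out, allowing for separate left and right biases. Engaged states have steep psychometric functions and rarely miss easy trials. Allocate trials at 0.8 posterior probability and check nearby values. You can skip splitting if a single state predicts as well and neither symptom appears.

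Rerun the regression within engaged and disengaged trials, using the predictors you already built. Lead with the engaged result, but give all three fits, their error counts and intervals across animals.

Finally, see whether the symptoms have left the engaged trials, and generate a null by applying the full procedure to synthetic animals that change state but have no history effects. This matters because states inferred from the same choices can manufacture switching. Evidence for reversal is limited to one task, so never adjust states to obtain it.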